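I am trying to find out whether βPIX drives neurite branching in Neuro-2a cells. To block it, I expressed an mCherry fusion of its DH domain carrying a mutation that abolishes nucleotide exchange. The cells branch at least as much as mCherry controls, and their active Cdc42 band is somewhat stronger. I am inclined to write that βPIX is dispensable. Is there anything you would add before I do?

Hold that conclusion, because your construct may have switched endogenous βPIX on. The DH domain is also where non-muscle myosin II grips and suppresses Dbl-family exchange factors. An inactive copy can occupy that inhibitor and let the native enzymes go. The evidence is limited and varies among laboratories, so check it in Neuro-2a.

First, run mCherry, wild-type DH and mutant DH together, matching expression, serum exposure and harvest time. For Cdc42 and Rac1, calculate active over total protein relative to mCherry. A comparable rise with both fragments argues for an effect that needs no catalysis.

Next comes the key experiment. Recover native βPIX using an antibody against a region missing from your fragment, and blot for myosin IIB. Displacement should lower the myosin-to-βPIX ratio. Include blebbistatin, at 50 µM for 30–60 minutes, as a separate way to cause release.

Because Cdc42 activation can also separate the pair, ask whether binding still falls with dominant negative PAK1. Finally, address your branching question by depleting βPIX. The fragment may still activate Cdc42 afterward, since it could free several exchange factors.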